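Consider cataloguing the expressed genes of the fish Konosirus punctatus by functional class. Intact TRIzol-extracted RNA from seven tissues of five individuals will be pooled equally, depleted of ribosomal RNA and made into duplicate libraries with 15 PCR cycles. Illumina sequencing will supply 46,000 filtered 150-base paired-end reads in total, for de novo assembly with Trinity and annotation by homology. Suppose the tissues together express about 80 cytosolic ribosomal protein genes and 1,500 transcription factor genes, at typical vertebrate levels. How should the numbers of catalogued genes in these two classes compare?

Ribosomal protein genes will probably outnumber transcription factor genes in the catalogue, even though the tissues express nearly 19 times as many of the latter.

The true ratio would emerge only if both classes had enough reads to assemble, and 46,000 is roughly a thousandth of the usual depth. If ribosomal protein mRNAs, which survive rRNA depletion, supply roughly 5–10% of reads, each gene receives about 30–60. On transcripts only 500–1,000 bases long, that gives around tenfold coverage, so most of the 80 should assemble.

A typical transcription factor, at roughly 10 reads per million, receives about half a read for a transcript several kilobases long. Trinity needs overlapping reads, so only a few unusually abundant ones, perhaps up to a few dozen, will yield even a fragment. Pooling dilutes tissue-specific factors further, and duplicate libraries merely divide the same total.

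The counts will thus mainly reflect transcript abundance. Comparing how many genes each class contains would take tens of millions of read pairs.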